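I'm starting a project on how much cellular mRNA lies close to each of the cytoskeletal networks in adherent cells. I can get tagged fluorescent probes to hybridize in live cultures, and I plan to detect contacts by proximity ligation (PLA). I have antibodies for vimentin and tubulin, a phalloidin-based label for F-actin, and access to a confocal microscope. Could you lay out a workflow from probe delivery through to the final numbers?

Your key decision is fixation. Paraformaldehyde (PFA) seems safest for RNA, but with vimentin, 1% PFA gives less PLA signal than methanol and acetone, even in BRB80 buffer. Probe signal and immunofluorescence look similar either way, so the shortfall is easily missed. Since hybridization is finished, match the fixative to each protein.

1. After delivery, allow 15 minutes of recovery in growth medium.
2. For vimentin and microtubules, apply methanol for 10 minutes and then acetone for 2 minutes. By convention, use both undiluted at −20 °C and follow with three PBS washes.
3. For F-actin, apply 1% PFA in PBS for 10 minutes and then 0.2% Triton X-100 for 5 minutes, because methanol spoils phalloidin binding.
4. Titrate the antibodies, beginning two- to twentyfold more dilute than for immunofluorescence, and run the PLA.
5. Acquire whole-cell stacks. Calculate PLA frequency as puncta divided by RNA probe volume, and overlap as the percentage of probe volume coinciding with PLA signal.
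6. For each new antibody or cell type, compare fixatives by PLA on about 30 cells each, then repeat. Watch probe volume for RNA loss.
7. Include two controls per fixative. Untagged probes should give about 0.2% overlap or less. Depolymerizing the filament should almost eliminate signal, and for vimentin this takes 6 mM acrylamide for 4 hours.
8. Keep the fixative with the most specific signal that also preserves RNA and filaments.

Expect overlaps of a few percent for tubulin, roughly a tenth for vimentin, and 20–70% for F-actin. These are relative values, since labeling is deliberately incomplete and fixation differs between targets.

Step 6 matters because the vimentin evidence is narrow and the microtubule evidence is only qualitative. The effect of 4% PFA is unknown, and permeabilization may contribute to the difference. Don't assume this advice covers soluble proteins or probes hybridized after fixation.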